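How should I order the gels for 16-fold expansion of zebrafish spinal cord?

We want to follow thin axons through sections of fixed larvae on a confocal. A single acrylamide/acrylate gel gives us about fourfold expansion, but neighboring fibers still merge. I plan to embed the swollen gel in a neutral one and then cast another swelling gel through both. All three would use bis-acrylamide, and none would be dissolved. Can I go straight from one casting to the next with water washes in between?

Best answer: Add a radical treatment after each of the first two gels. Some bis-acrylamide reacts at only one end, leaving a vinyl group hanging from the network. Your next polymerization can incorporate that group and bond the gels together, which should make swelling smaller or less even. Water cannot wash out something covalently attached, so you have to consume these groups while no monomer is present.

1. Cast the first gel with about 0.075% bis, denature the tissue, and expand it about fourfold in water.
2. Quench it in 0.2% ammonium persulfate (APS) and 0.2% TEMED in pure water, without monomer. Agitate gently for 2.5 hours at 37 °C.
3. Wash in water for 30 minutes at 37 °C and another 30 minutes at room temperature, so that leftover initiator cannot set your next solution early.
4. Do any antibody staining now, and re-expand in water.
5. Cast the uncharged acrylamide gel throughout the sample. Without this support, the ionic monomer that follows would shrink it to about half its width.
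6. Repeat the quench and both washes, because the neutral gel has its own dangling vinyl groups. Confirm that your fluorophores survive.
7. Soak in the last swellable mixture, polymerize it, and expand in water.

Measure the width of the cord at every stage. Your final factor is the expansion retained when the last gel sets multiplied by the swelling afterward. Shrinkage in the monomer points to inadequate stabilization. Weak swelling afterward points to bonded networks, too much bis or poor sodium acrylate. Try the quench before lowering bis further, which can make gels unstable.

The size of the benefit is not well established, and some uncleaved recipes expand well without it. Run neighboring sections with and without quenching, register each to its pre-expansion image, and compare scale, distortion and axon continuity.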